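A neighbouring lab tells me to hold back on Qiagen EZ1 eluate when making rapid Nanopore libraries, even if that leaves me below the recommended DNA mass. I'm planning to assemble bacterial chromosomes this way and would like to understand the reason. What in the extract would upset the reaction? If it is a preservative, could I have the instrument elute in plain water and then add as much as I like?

More than 2 µl of EZ1 eluate inhibits rapid library preparation. The evidence is what people have seen at the bench, without a documented comparison, and the cause is unsettled. The transposase is exposed to everything you add. Sodium azide in the elution buffer is one candidate, and chaotropic salt or ethanol carried through extraction is another. Eluting in water would leave the carryover, so it might not help. Dilution and bead cleanup reduce the inhibitor either way.

Holding back costs less than you might expect. About 125 ng of unpurified DNA can close a Salmonella Heidelberg chromosome with SQK-RBK004 and R9.4.1, which gives you a starting value for other species and kits.

Keep your present extraction and quantify by Qubit. If 2 µl holds well under 125 ng, clean with 1× AMPure beads, elute in 20 µl of water, requantify and use up to 400 ng in 7.5 µl. For every other extract, mix 2 µl with 5.5 µl of water and barcode that.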